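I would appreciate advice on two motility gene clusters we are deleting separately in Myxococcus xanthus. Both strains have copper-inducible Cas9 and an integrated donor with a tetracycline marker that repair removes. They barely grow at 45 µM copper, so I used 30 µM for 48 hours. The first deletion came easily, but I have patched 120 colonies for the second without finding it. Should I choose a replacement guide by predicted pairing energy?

Keep the guide for one more experiment, at about 225 µM copper for four hours. Growth failure at 45 µM reflects sustained Cas9 expression, whereas cells can recover from a brief exposure to five times as much inducer. A weaker guide may need that extra Cas9.

1. Check that your Cas9-free parent tolerates 225 µM.
2. Grow the editing strain with tetracycline and no inducer for two days at 30 °C.
3. Wash, resuspend in fresh medium without tetracycline, and apply the four-hour pulse.
4. Plate in soft agar lacking inducer and tetracycline, and wait five to seven days.
5. Patch about 300 colonies with and without tetracycline, which gives a 95% chance of finding a 1% deletion. Verify sensitive ones by PCR from outside the homology arms and by sequencing.

These settings are not established optima, so compare survival and deletion frequency with a neighboring dose, no copper, and your old condition. Your current screen only places the frequency below about 2.5% under mild induction. If pulsing also fails, replace the guide, using pairing energy only to break ties.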